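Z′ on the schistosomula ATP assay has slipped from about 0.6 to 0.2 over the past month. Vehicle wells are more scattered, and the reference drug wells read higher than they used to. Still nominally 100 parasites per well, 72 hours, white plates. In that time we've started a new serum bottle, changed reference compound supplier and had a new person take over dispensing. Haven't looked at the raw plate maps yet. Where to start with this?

Start with the raw plate maps, comparing a few good plates with recent ones. My first suspect is dispensing, because schistosomula settle quickly and uneven numbers would explain the vehicle scatter. The higher reference signal could be a second problem, so plot the mean and CV of each control by date against your three changes.

- Dispensing trouble usually shows as gradients or stripes following the pipetting order. Count parasites in a dozen wells from the start, middle and end of a plate, and watch the new person do a run. Resuspend before every aspiration and use wide-bore tips. Too many parasites would raise both controls.
- Weaker reference compound would raise the drug wells but can't explain vehicle scatter. Look for survivors at 72 hours, check the salt form, molecular weight and solubility, and make fresh stock.
- The new serum could bind more drug or support the parasites less well, so it could cause both symptoms. It's likelier if the lot changed. Check whether vehicle parasites look granular and whether heat inactivation was the same, and switch lots if needed.
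- If the scatter is mainly around the edges, suspect evaporation. Fill the outer wells with medium and check incubator humidity.

Then run one experiment with a single parasite batch. Have the new person and an experienced colleague each dispense a plate containing old and new serum, each with vehicle, old reference and new reference, at about eight wells per group. Add medium-only and heat-killed wells to show the true floor. Have each person also dispense a plate to read immediately, since scatter there gives you a same-day pointer to dispensing. If the old materials are gone, borrow another serum lot and run a reference dose-response against your historical IC50.

If nothing separates, check parasite quality, tail carryover, contamination and lysis with fresh ATP reagent. I'd pause screening until Z′ is back above 0.5, and retest compounds from the poor plates, including the apparent negatives.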